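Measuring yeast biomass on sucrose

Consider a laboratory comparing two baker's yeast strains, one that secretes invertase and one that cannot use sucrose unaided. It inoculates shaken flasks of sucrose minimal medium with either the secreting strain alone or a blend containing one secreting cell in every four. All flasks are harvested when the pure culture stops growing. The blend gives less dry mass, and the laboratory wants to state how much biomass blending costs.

Follow every blend to its own plateau before calculating a loss. A harvest timed by the pure culture cannot distinguish slow growth from a lower final yield.

Either is possible when food arrives through a shared enzyme. Producers bear its cost while non-producers consume the products. In Bacillus living on protein, about 80% non-producers can prevent measurable growth of both strains. Findings differ among laboratories and organisms, however, and some mixtures eventually equal or exceed pure producers. Test the yeast pair as follows.

1. Confirm that sucrose is the only usable carbon source.
2. Calculate the starting fraction as non-producer cells divided by all cells, here 0.75. If a membrane separates the strains, count density times volume on both sides.
3. Keeping vessel and total inoculum fixed, try fractions such as 0, 0.1, 0.5 and 0.75 at several sucrose concentrations.
4. Repeat on glucose, where both strains should grow.
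5. Record plateau biomass, time to plateau, and non-producer relative fitness, which is final fraction divided by initial fraction.

Report these separately, since non-producers can gain share in a culture that yields very little.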